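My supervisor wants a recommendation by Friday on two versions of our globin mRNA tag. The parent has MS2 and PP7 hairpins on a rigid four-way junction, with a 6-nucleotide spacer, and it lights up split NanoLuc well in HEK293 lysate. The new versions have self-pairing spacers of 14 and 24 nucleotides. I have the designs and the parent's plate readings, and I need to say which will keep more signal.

A quick answer would favor 14 for its shortness and probably select the dark tag. I must count added pairs and multiply by 33 degrees. Eight extra nucleotides make four pairs, about 130 degrees, close enough to a half turn to kill the signal despite our flexible linkers. Eighteen make nine pairs, about 300 degrees, nearly back in line, where distance should only reduce it. I will recommend 24. Since the conversion is an inference, I will check both folds and compare the tags at equal RNA amounts.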